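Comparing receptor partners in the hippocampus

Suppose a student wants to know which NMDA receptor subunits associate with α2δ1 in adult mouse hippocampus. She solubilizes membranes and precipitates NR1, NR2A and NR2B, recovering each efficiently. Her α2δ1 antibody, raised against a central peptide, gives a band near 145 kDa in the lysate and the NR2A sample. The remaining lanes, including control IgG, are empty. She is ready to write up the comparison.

An empty lane shows only that this antibody found nothing it could recognize. Different subunits may carry differently modified α2δ1, and a good lysate band says nothing about whether each bound form is visible, even on a denaturing gel.

She should split every reduced eluate across three blots, each with lysate and IgG controls. The main probe should recognize the α2 N terminus, the confirming probe should recognize δ1, and her original antibody becomes supplementary. A gradient gel and 0.2 µm PVDF will retain the small δ1 chain.

A subunit is associated if the first two probes repeatedly exceed IgG, even when the third is blank. A negative call requires all three to be negative with good bait recovery. NR1 deserves particular attention, since assembled NR2A receptors contain it.

This behavior is not widely documented, and sugars are only its suspected cause. She can check her own samples by loading equal N-terminal signals and comparing the unsaturated ratio of central to N-terminal signal. A ratio that changes with the partner points to unequal recognition.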